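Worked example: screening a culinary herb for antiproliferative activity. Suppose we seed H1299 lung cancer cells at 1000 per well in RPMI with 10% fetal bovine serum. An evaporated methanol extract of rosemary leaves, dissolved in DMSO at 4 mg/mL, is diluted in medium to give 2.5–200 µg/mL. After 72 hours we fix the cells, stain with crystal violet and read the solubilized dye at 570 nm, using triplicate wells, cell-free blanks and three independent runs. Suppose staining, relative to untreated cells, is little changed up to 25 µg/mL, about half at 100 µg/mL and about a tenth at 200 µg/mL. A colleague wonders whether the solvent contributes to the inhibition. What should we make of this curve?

The stock is only 4 mg/mL, so reaching 200 µg/mL takes a 1 in 20 dilution, which leaves 5% DMSO in the well. The 100 µg/mL wells contain 2.5%, and the 25 µg/mL wells about 0.6%. As a rough guide, most cell lines tolerate up to 0.5% for three days, grow noticeably more slowly at 1–2%, and largely stop growing or die at 5%. DMSO alone could therefore produce much or all of this curve. Untreated cells and cell-free blanks cannot reveal that, and all three runs would repeat the same effect.

The colleague is right, and we cannot report 100 µg/mL as the IC50 of rosemary. The extract may be active, but its dose and the solvent's rise together. We should make a stronger stock, such as 100 mg/mL if it dissolves, hold DMSO at 0.2% in every well, and express staining relative to that vehicle control. A DMSO-only series up to 5% would show how much of the original inhibition the solvent can explain.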